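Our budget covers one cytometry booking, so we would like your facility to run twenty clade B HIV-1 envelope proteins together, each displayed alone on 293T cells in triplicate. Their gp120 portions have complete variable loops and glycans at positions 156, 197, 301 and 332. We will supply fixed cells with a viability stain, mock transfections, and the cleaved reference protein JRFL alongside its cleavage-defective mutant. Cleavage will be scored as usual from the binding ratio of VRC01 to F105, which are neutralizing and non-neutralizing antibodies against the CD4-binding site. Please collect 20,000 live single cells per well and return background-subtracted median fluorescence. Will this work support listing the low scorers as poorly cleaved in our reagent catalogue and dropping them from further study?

Twenty thousand live cells per well in triplicate should give precise medians, and the mock transfections account for nonspecific staining. Expression will vary among the proteins, but it affects both antibodies and largely cancels in the ratio, provided that signals clear background. Fixation can alter epitopes, although treating the reference pair identically should reveal any gross loss of discrimination.

The harder issue is that JRFL and its mutant differ only at the cleavage site, while the twenty proteins differ from JRFL throughout their sequences. VRC01 binds both closed and open envelope, whereas F105 needs an open or disordered form. Cleaved JRFL is tightly closed and excludes F105, and its uncleaved mutant admits it. The ratio therefore measures conformation, and reports cleavage only where cleavage is what determines closure. A fully cleaved envelope that naturally opens readily would bind F105 and score low.

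Complete variable loops and the four glycans remove some obvious causes of opening, but single substitutions elsewhere in gp120 or in gp41 can also expose the F105 site. Variation in the VRC01 epitope, particularly in loop D and V5, can lower the numerator regardless of cleavage. Shedding could further distort the score, since only cleaved molecules can lose gp120, leaving the uncleaved ones overrepresented in the staining. The JRFL pair cannot calibrate these effects in other strains, and replicates would simply reproduce them.

The cytometry can proceed as an antigenicity screen, but it will not by itself support labelling proteins as poorly cleaved or dropping them. That limitation is close to certain, although the number that would be misclassified is unknown. Before either decision, test the low scorers by surface biotinylation of fresh, unfixed cells and a reducing western blot with an anti-gp41 antibody, comparing gp160 with gp41 alongside the JRFL pair. This measures cleavage directly and needs no second cytometry booking. Until then, the catalogue entry should say only that the VRC01 to F105 binding ratio is low.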